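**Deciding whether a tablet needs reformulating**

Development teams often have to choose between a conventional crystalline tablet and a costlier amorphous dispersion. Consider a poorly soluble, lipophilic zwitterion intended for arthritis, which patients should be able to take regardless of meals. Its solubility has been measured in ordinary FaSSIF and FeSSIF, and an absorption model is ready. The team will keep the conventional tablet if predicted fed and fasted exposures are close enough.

This decision depends on the model's micelle:water partition coefficients. Ordinary media omit fatty acids, yet oleic acid can cut a zwitterion's fasted solubility by about half. Coefficients obtained without it may inflate fasted exposure and make an inadequate tablet look acceptable.

Prepare each medium both plain and supplemented. Use 0.53 mg/mL oleic acid with 0.027 mg/mL cholesterol for FaSSIF, and 6.5 with 0.72 mg/mL for FeSSIF. Measure fasted solubility at pH 6.5 and fed solubility at pH 5, 6.5 and 7, since the lipid effect can reverse with pH.

Starting with fasted pH 6.5 and fed pH 5, fit the plain and supplemented pairs independently:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Here S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity, and W is 55.6 M.

Simulate both meal states with each set. Provisionally judge the tablet on the supplemented set, and report both until fasted clinical exposure can distinguish them. This behaviour is not established across zwitterions, so let the paired measurements determine its direction.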